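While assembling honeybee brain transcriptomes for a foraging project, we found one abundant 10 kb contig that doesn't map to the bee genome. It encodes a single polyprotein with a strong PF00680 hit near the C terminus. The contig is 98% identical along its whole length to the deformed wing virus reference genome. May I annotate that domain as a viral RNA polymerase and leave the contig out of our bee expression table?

Yes, do both. A PF00680 match is doubtful when it is the only evidence for an unknown protein's origin, because the profile's source alignment has included reverse transcriptase relatives. Your contig matches a known RNA virus from end to end, which identifies it independently of the profile. Rescoring against separate polymerase and reverse transcriptase models would not change that. Annotate the domain as the deformed wing virus RNA-dependent RNA polymerase, cite the reference accession, and tabulate its reads separately from the bee genes.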